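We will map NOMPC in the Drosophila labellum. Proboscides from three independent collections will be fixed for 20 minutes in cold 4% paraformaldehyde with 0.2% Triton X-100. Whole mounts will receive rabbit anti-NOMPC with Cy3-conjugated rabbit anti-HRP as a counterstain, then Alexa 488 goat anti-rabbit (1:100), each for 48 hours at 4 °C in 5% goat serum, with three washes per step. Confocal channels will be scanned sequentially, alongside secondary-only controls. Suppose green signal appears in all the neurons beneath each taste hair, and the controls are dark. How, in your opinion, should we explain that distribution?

The obvious reading is that every neuron beneath a taste hair contains NOMPC. That would be surprising, because each hair typically has two to four gustatory neurons and just one mechanosensory neuron, which is where a mechanotransduction channel would be expected. Dark controls and agreement across three collections might nevertheless seem to support it.

Could the anti-NOMPC be binding something else at the hair base? That is possible, and a secondary-only control would not reveal it, but no such fault is needed to produce this pattern. Both anti-NOMPC and anti-HRP were raised in rabbit. Anti-HRP labels the membranes of essentially all Drosophila neurons, and carrying Cy3 does not stop it from being recognised as rabbit IgG. The Alexa 488 goat anti-rabbit will therefore bind the counterstain and turn every labelled neuron green, even if the NOMPC antibody is perfectly specific. The green should closely follow the Cy3 signal, including along the axons.

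None of the safeguards addresses this. The secondary-only controls are dark because they contain no rabbit antibody. Sequential scanning limits spectral bleed-through, but here the green dye is physically on the neurons. Goat serum blocks nonspecific sticking, and independent collections simply repeat the same artefact.

A sample given anti-HRP and the secondary, with anti-NOMPC omitted, should reproduce the widespread green signal. For the real map, use a directly conjugated goat anti-HRP, or stain for NOMPC without the counterstain. Then check the specificity of the remaining signal in nompC mutant or knockdown tissue. Genuine staining would most likely be confined to one neuron per hair and concentrated at its dendritic tip.

The distribution is best explained by the secondary antibody detecting rabbit anti-HRP. Any true NOMPC signal is buried within it, so these images cannot tell us which neurons express the channel.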